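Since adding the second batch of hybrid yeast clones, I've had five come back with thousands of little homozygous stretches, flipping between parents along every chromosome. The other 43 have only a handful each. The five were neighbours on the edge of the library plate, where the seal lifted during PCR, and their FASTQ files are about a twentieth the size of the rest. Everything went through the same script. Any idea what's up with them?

Those five almost certainly have too little coverage to call heterozygotes. The lifted seal probably let the wells evaporate, giving poor libraries. If the others are around 30x, these are around 1.5x, so many sites have just one or two reads. The script sees one parent's allele by chance and calls it homozygous, producing the flipping you describe.

To confirm it, downsample a good clone to 5% of its reads and run the same script. You should get the same pattern. You can also pool parental allele counts over 50 kb windows in the five, where heterozygous regions should return to about 50:50. Real LOH, or accidental sporulation, would give long blocks from one parent.

Remake the five libraries from the original DNA, after checking its concentration, and aim for at least 30x. Resequencing the existing libraries is worthwhile only if their yield, size profile and duplication look healthy. Until then, leave them out of the event counts, though the windowed data can still reveal large events.

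Have the script flag samples below about 20x, treat sites with fewer than ten reads as missing, and require ten adjacent markers per tract as a starting cutoff. Shorter runs can be genotyping errors even at good depth, so count them only if confirmed by Sanger sequencing or 4:0 segregation in a tetrad. Check the depth of the neighbouring wells too, because a partly affected library could add a few believable false tracts.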